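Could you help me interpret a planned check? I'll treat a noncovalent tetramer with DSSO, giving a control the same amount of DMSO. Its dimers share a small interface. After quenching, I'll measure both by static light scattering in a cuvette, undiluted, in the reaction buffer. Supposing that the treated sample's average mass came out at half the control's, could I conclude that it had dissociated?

Yes. Many would blame the solvent, but your control contains it too. Your case does resemble those where preparation pulls apart a fragile assembly, as when EDTA, used to split ribosomes, also releases some of their proteins. Likewise, a DSSO-treated complex can break up during native electrophoresis despite being intact in solution, so subcomplex bands need checking by size exclusion before anything is discarded.

That artifact needs a separation to draw the pieces apart, and your cuvette supplies none. You are measuring the solution itself at its working concentration. Take a halved mass at face value, as extensive dissociation, and don't digest that batch as a preparation of tetramers.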